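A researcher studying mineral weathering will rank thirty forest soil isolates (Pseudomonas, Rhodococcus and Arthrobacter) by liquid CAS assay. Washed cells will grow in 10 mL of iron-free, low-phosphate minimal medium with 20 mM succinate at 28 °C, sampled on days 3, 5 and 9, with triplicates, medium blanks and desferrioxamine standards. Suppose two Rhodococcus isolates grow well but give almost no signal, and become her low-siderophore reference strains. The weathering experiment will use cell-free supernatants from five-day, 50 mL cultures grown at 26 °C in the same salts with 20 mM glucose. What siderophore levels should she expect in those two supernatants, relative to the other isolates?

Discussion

The forecast depends on whether a low CAS signal belongs to the strain itself or to the strain in that medium. First consider whether the screen could simply have missed production. Both isolates grew well, so low biomass is no explanation. Sampling on days 3, 5 and 9 brackets the five-day harvest, while low phosphate, blanks and standards make an assay failure unlikely. The result is credible for growth on succinate.

Next consider the physical changes. A drop from 28 to 26 °C is minor for forest soil bacteria. Moving from 10 to 50 mL could alter aeration or trace iron carryover, but in comparably cleaned and shaken vessels this should shift amounts modestly, without turning a nonproducer into a strong producer.

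The carbon source is harder to dismiss. Iron starvation permits siderophore synthesis, but output also depends on precursor supply, iron demand and culture pH. Succinate enters the citric acid cycle directly, and consuming its salt raises the pH. Glucose feeds glycolysis and the pentose phosphate pathway, which supply the precursors of catechol groups, and often lowers the pH. Succinate is a classic medium for pyoverdine production by Pseudomonas, but there is no reason it must suit Rhodococcus equally. Many rhodococci can make siderophores, and good growth without added iron is compatible with a capacity that is barely being expressed. On glucose, these two could rise while the pseudomonads fall, rearranging the ranking. Every replicate and time point shares the same substrate, so none would reveal this.

She therefore cannot count on the two supernatants being low, and either could land in the middle or upper part of the set. Reversal is a real risk, although its likelihood for these particular isolates is uncertain. What is quite clear is that the succinate screen does not qualify them as references for glucose cultures. She should run the CAS ranking in the glucose medium under the weathering culture conditions, and choose her low strains from that result.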